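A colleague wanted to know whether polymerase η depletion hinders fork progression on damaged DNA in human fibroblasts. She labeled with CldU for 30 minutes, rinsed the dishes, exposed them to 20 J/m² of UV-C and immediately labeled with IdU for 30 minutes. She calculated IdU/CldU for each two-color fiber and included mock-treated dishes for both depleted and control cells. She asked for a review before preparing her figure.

Two-color fibers arise when a fork copies DNA through both pulses, so the second segment reports on whatever obstacles exist at that time. With a drug requiring activation, such as illudin S, slowing develops over hours, and IdU should follow about three hours after washout. Here the treatment was ultraviolet light, which creates its photoproducts during irradiation. The lesions were already present when IdU arrived, so consecutive pulses were the right choice. She should keep her per-fiber ratios, compare each group with its mock control and prepare the figure.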